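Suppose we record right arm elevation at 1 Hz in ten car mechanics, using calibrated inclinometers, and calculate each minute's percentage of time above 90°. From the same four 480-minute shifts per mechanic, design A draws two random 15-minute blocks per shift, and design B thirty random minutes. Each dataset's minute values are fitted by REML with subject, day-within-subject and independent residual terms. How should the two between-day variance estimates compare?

Design A should give the larger between-day estimate, biased upwards, while B should be approximately unbiased.

Would neighbouring minutes resemble each other enough to matter? For mechanics they should, because overhead jobs, such as working beneath a raised car, often last many minutes. A's thirty values may therefore represent only a few independent observations, and its daily means swing according to which jobs were caught. The model attributes only one-thirtieth of the residual variance to sampling error in each daily mean and assigns the excess to differences between days. B's random minutes span the shift, making that allowance about right. Use B, or model A's within-block correlation explicitly.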